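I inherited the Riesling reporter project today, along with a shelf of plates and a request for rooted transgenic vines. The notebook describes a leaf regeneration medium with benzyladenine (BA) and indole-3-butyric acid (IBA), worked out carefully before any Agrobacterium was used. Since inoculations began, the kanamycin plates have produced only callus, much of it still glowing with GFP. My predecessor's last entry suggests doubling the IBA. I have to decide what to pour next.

The glow tells me that gene delivery works. What nobody established is which hormones make these infected, selected cells form shoots. Doubling IBA assumes that I already have the right auxin, yet even close relatives can behave differently.

So I need to compare IBA with indole-3-acetic acid (IAA) on inoculated leaves under kanamycin. The full grid would be each auxin at 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L against BA at 1.5, 2.0, 2.5 and 3.0 mg/L.

Can I afford forty treatments? At 2% success, I need about 3/0.02 = 150 explants apiece for a 95% chance of seeing anything. That is too many leaves. I will start with 2.5 mg/L BA and 0.4 mg/L IAA, flank it with 0.3 and 0.5, and include a small control on the old recipe. That optimum is tentative and comes from one cultivar, so mine may differ.

I must keep each mixture from preculture until shoots form, with no return to the old medium. I will spread treatments across plates and batches, then rank them by independent GFP-positive shoots per inoculated explant.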